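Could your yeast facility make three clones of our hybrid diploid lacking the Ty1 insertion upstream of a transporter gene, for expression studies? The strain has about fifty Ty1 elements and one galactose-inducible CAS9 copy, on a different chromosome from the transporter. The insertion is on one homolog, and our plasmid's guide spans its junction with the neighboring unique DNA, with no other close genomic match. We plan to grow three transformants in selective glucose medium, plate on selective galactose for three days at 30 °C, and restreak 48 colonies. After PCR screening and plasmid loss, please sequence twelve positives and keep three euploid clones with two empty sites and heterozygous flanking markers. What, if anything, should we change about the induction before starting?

The guide spans a junction found only on the insertion-bearing homolog, so Cas9 should cut once and leave the empty homolog as an uncuttable repair template. Copying that template removes both the Ty1 and the target. I therefore see little danger in three days of induction, since a correctly repaired cell has nothing left to cut.

The fifty other elements give me more pause. One broken end begins in Ty1 sequence and could recombine elsewhere, while the other could copy the homolog out to the telomere. Either outcome, or chromosome loss, might pass a PCR screen. But shorter induction would produce the same broken ends, and sequencing for euploidy and heterozygous flanking markers already addresses the main failures.

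Could the move from glucose delay induction too much? There will be a lag, but cells forming colonies on galactose should also induce CAS9. Late cutting may give mixed colonies, which restreaking resolves. Growth in glucose also limits early editing, so separate colonies should mostly represent independent repairs, whereas liquid induction could fill the screen with siblings. CAS9 lies on another chromosome, so local conversion should leave its dosage alone.

For the expression comparison, I need to consider what else these clones might acquire while losing Ty1. In a hybrid, the conversion tract can carry neighboring promoter or coding variants from the other homolog, and these could alter transporter expression themselves. Distant markers could remain heterozygous despite that. This depends on repair rather than induction time, and the planned sequences should reveal it.

I would run the induction unchanged. My one precaution is to read the conversion boundaries at the nearest informative variants in the twelve sequenced positives, keeping the three qualifying clones with the shortest tracts. I am fairly confident this will supply three usable clones, although the proportion of clean repairs at this site remains unknown.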